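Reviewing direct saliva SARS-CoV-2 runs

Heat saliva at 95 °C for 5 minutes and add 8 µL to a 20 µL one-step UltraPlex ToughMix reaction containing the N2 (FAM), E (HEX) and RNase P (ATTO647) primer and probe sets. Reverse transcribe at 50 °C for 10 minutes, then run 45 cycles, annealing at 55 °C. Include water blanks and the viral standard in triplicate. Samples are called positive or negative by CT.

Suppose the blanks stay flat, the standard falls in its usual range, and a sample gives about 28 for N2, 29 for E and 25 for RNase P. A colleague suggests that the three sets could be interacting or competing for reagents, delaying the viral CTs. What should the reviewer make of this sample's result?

This reads as a clear positive. Two separate viral targets amplify within about a cycle of each other, well ahead of the mid-to-late thirties where detection becomes unreliable. RNase P at 25 shows adequate, amplifiable specimen, and the blanks and standard support a valid run.

Multiplexed assays do share polymerase, nucleotides and magnesium. Competition matters mainly when a very abundant target reaches its plateau long before a scarce one emerges, which can delay or hide a signal near the detection limit. Here RNase P leads by only three or four cycles, each target has its own primers and probe, and CTs are read early in amplification, before shared reagents are substantially depleted. Serious interactions among the primer sets should also affect the standard, which runs in the same mixture and is detected as usual.

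The direction of the proposed effect settles the matter. If competition had delayed the viral signals, their unimpeded CTs would be earlier than 28 and 29, making the sample more strongly positive. To overturn the call, an interaction would have to create false signals from two different sequence-specific probes while leaving the blanks flat, and neither reagent competition nor ordinary primer dimers would do that.

The reviewer should report the sample as positive for SARS-CoV-2 RNA, with no need to repeat it in separate reactions.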